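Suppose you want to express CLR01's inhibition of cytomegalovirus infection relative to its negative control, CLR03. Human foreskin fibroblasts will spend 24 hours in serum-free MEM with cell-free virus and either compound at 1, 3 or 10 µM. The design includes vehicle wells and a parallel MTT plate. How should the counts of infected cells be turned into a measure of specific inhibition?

Assume that effects multiply. If vehicle gives a count V, CLR01 gives T = V × f, where f is the fraction of infection remaining. CLR03 gives C = V × g, where g represents any effect of its own. Then 1 − T/C = 1 − f/g, which equals the true inhibition when g = 1.

Taking CLR03 as inert becomes unsafe above about 17 µM, where it lowers these cells' metabolic viability. Your series stops at 10 µM, where both compounds are tolerated. Match all three doses and report 1 − T/C for each.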